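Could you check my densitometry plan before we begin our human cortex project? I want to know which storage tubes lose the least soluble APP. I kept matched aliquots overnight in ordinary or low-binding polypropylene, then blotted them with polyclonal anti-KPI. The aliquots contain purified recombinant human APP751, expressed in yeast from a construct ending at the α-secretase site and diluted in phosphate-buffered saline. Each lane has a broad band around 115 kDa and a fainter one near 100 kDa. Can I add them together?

Most people would draw one box around the whole 100–130 kDa region and add up the signal, and for your samples that is right.

Summing causes trouble in cortex extracts. There, anti-KPI can detect an extra band near 100 kDa that cleavage-specific sAPPα and sAPPβ antibodies miss, possibly immature APP or APLP2. The upper band can also include full-length APP. Your tubes, however, contain a purified protein whose construct stops at the α-secretase site. There is no source of full-length APP, and yeast has no APLP2. Both bands should be forms of your product, perhaps differing in glycosylation or trimming, and both count towards the material you want to recover.

Go ahead as follows.

1. Run a dilution series of the stock to find the range in which signal is proportional to the amount loaded. Use an unsaturated exposure.

2. Load equal volumes from several independent tubes of each type. Do not adjust the loads to equal protein, because that would erase the loss you are measuring.

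3. On each gel, include a reference diluted from the stock directly into sample buffer at the same nominal concentration. Intermix the tube types across the lanes so that uneven transfer does not favour either.

4. Draw a box enclosing both bands and use the same dimensions for every lane. Subtract background measured in a nearby clear area of equal size.

5. Calculate percentage recovery as 100 × stored-sample signal ÷ reference signal, using the reference on the same membrane.

6. Compare mean recovery and its uncertainty between the tube types. Treat each tube as a replicate, averaging any repeat lanes from it.

Report the result as recovery of recombinant soluble APP751, and choose the tube that leaves more in solution. You need no additional antibodies to make that choice.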